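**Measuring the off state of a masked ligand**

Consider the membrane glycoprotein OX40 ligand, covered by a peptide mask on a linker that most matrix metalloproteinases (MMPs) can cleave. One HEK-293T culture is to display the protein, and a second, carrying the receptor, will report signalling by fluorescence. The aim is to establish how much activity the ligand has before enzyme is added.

Run the undigested construct beside equal amounts of unmasked ligand and a version with a length-matched 3C protease linker. Alone, it can mislead, because MMPs from HEK-293T itself can activate it almost completely. Laboratories differ in what they find, so test your own cultures, and confirm that digestion yields active ligand.

If background is acceptable, continue. If both masked versions signal, improve the mask. If only the MMP version signals, titrate marimastat, which lowers background. Where too much survives, use cells with MMP-2, -11, -15, -16 and -17 deleted for both cultures.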